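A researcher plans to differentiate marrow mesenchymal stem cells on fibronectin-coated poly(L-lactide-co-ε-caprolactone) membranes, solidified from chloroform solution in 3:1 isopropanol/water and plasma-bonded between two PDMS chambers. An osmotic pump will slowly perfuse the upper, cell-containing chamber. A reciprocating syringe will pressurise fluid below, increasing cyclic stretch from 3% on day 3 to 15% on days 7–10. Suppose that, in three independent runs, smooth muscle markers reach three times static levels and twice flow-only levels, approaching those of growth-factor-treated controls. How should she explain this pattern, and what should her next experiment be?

Smooth muscle markers respond to the cells' whole mechanical and chemical environment, so the question is what else changes when the syringe runs. If stretch itself did nothing, actuated cultures should match flow-only cultures unless actuation supplied another stimulus.

One candidate is leakage, since precipitation in a nonsolvent can leave pores. Leakage requires pores connected across the full thickness, or a failed bond. Chloroform exchanges fairly slowly with aqueous alcohol, which favours a dense skin, and a substantial leak would show as declining deflection or excess outflow. Unnoticed seepage is possible, but it is an unlikely cause of a consistent doubling across three runs.

A second candidate is medium displaced by the bulging membrane. This oscillating flow could exceed the slow osmotic perfusion. As a rough illustration, however, a few microlitres per second through a chamber 3 mm wide and 0.5 mm high gives only hundredths of a pascal of shear. That may contribute, but 15% cyclic strain is a much stronger and well-established stimulus for contractile gene expression.

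The likeliest explanation is that perfusion gives a modest increase, about 1.5-fold, and stretch roughly doubles it, promoting a smooth-muscle-like phenotype. Her next experiment should test whether the cells are functional, measuring agonist-induced calcium responses and contraction alongside the late marker smooth muscle myosin heavy chain, with growth-factor-treated cells as the benchmark. A stretch-only arm would show whether perfusion is needed, and dye in the lower chamber would cheaply confirm the seal.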